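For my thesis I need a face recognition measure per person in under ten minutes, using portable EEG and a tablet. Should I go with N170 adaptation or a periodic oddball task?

Go with the periodic oddball. It usually gives a detectable individual response in about four minutes with lab EEG, whereas N170 adaptation is a small difference needing many trials and precise triggers. I'd only choose that for a group study of processing timing.

1. Make sure the headset covers occipitotemporal sites, ideally P7/8, PO7/8 and P9/10. Forehead electrodes won't do.
2. Fix the tablet's refresh rate at 60 or 120 Hz, disable adaptive brightness and check timing with a photodiode.
3. Show one face at 6 Hz, with a different identity every fifth image. Use a stand, make faces about 7 degrees tall (6 cm at 50 cm) and vary size by 20% either way. Measure them on the tablet, since smaller faces can leave the identity response too weak to detect.
4. Record six one-minute runs to allow for noisier equipment, with a colour task on a fixation cross just below the nasion to hold attention.
5. Average the runs, take the FFT and sum baseline-subtracted amplitudes at 1.2 Hz and its harmonics through 7.2 Hz, omitting 6 Hz.

Pilot on five people, and try gel electrodes if responses are marginal. The score reflects discrimination of unfamiliar faces and relates only modestly to behaviour, so if your thesis is about recognition ability, add the Cambridge Face Memory Test separately.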